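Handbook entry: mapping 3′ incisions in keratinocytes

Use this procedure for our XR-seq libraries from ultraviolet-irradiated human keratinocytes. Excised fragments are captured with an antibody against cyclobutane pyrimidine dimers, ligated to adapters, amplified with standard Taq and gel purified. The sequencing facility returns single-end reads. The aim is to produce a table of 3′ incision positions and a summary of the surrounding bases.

Read ends can misrepresent cuts when a polymerase amplifies fragments lacking the 3′ adapter by priming on adapter-like insert bases, which are then trimmed away. KAPA HiFi can do this. Our libraries use standard Taq, which has not shown that behavior, so take the trimmed ends as incisions in the usual way.

1. Trim the adapter and align with mismatches allowed. Deaminated cytosines in dimers are read as thymine, and demanding perfect matches would lose these informative reads.
2. Score each length as its read count times its peak positional dipyrimidine frequency. Keep the range between the sharp drops, usually about 22–30 nucleotides, because this favors real excision products over background DNA.
3. Record the incision immediately after each read's last base. Respect strand, because a minus-strand read has its 3′ end at the lower genomic coordinate.
4. Keep reads regardless of which bases follow them. Removing those followed by the adapter's first three bases would waste roughly 1–2% of genuine cuts and introduce an artificial depletion.
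5. Extract the reference bases around each incision and compare them with background sites at similar distances from dipyrimidines. This separates the composition of damage sites from any preference at the cut.
6. Plot mismatch position by length for reads carrying only a cytosine-to-thymine change. These mark the lesion and should fall mainly 4–10 nucleotides from the 3′ end.
7. Report the incision table and base frequencies, and name the polymerase so that others can interpret the ends. Examine any strong motif carefully, since none is generally expected.

The evidence on polymerases is limited to these two enzymes. If the lab adopts another, first test whether it amplifies a synthetic fragment that contains the adapter's starting bases but has no 3′ adapter.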